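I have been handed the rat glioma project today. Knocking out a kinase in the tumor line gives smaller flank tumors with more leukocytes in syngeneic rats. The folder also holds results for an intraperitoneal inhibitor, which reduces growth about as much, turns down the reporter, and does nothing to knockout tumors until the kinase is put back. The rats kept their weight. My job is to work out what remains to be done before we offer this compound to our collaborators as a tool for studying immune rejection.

The folder persuades me that the growth effect probably involves the kinase. It tells me nothing about what the drug does to immunity. Only the glioma cells were edited, but the whole rat gets the compound, marrow included. An animal can lose leukocytes without losing weight, and unchanged growth of dosed knockout tumors does not exclude that either.

I will start by listing the compound's other activities. If it harms dividing cells, for instance through topoisomerase inhibition, I must allow for infiltration going down. With acriflavine in mice I would plan on losing about half, though I cannot carry that figure over to this drug.

The main experiment needs vehicle, drug, wild-type and knockout arms, each in normal rats and in compatible Rag2-deficient rats, which lack T and B cells. For each intervention in each host, I will calculate R as mean tumor volume divided by the mean of its control. I will fit log volume to intervention, host and their interaction. If R moves toward 1 in deficient rats, the benefit needs adaptive immunity. If it stays just as low, it does not, although innate cells might still matter.

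The counts matter just as much. I want CD45+ cells and their subsets per milligram at about day five of treatment, before differences in size muddy the comparison, and then at later points. Should they fall, I will look at blood, spleen and dosed knockout tumors. Losses there would point beyond the kinase in the cancer cells, without separating off-target toxicity from inhibition of the rat's own kinase.

I will offer the compound only if it matches the knockout on both immune dependence and direction of infiltration. Failing that, our mechanism rests on the genetics, and I will try another inhibitor before anyone adds checkpoint blockade. The evidence behind my concern is slim, comes from mice and is inconsistent across labs, so I need to see what our rats do.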